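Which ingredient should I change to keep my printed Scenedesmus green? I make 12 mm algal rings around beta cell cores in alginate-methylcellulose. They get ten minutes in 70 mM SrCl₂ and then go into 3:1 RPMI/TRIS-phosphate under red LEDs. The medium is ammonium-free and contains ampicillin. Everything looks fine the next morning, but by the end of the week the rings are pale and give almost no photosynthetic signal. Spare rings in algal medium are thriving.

Before changing any ingredient, change the transfer. Going directly from strontium to an RPMI blend can cause just this delayed death, even when the recipe is suitable.

On your next print, pipette off the crosslinker and immediately flood the well with your ammonium-free TRIS-phosphate, so that ring and core are both under liquid. Leave it for five minutes by the clock, then replace it with your usual blend. An in-and-out wash barely helps. Avoid compensating with a 1:1 culture mixture, which costs mammalian viability.

The reason this works is unknown, and it is only established for one strain. To check yours, split a batch among direct transfer, the five-minute soak and algal medium throughout. On days one, four and seven, note the colour and calculate (Fm′ − F)/Fm′, where F is steady fluorescence under illumination and Fm′ is the saturating-pulse maximum. Soaked rings may lag for four to seven days, so test dissolved oxygen before discarding any. Beta cells reportedly tolerate the soak, but confirm that by live/dead staining of soaked and unsoaked cores.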